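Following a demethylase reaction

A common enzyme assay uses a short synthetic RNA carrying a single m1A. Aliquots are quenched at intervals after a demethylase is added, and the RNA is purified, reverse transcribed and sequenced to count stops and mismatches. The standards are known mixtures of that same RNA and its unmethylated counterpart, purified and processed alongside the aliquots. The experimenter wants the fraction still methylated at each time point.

Oligonucleotide calibration can mislead when it is transferred to another site or to native RNA, because reverse transcriptase may read m1A as ordinary A at different rates despite similar flanks. Here the standards and unknowns are the same molecule under the same protocol, so no such transfer occurs. Use the standard curve as usual. Calculate s = a + (1 − a)m from the arrest rate a and mismatch fraction m, plot s against the standards' known methylated fractions, and read each time point from the fitted curve.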